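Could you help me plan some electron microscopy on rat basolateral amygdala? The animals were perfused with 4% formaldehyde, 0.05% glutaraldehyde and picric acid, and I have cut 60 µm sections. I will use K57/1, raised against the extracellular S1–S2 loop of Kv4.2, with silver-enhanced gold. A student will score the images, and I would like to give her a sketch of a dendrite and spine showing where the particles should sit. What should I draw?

The usual approach is to put the gold beside the immunogen on a topology diagram, but that would send her to the wrong side. In tissue fixed like yours, expect K57/1 along the cytoplasmic side of extrasynaptic membranes. Draw particles there and mark the predicted extracellular epitope separately. The reversal is unexplained and thinly documented, so run a cryoprotected, freeze-thawed pilot and have her score both sides of crisply cut membranes. Accept the inner label if it matches a C-terminal antibody, agrees with peroxidase staining and is absent from identically processed knockout mouse sections.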